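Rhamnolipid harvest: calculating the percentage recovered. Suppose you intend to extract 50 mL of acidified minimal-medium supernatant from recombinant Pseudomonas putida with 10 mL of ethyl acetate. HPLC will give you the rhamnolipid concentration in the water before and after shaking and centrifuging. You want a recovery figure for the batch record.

A figure based on the depleted water will be much too high. Almost all the rhamnolipid leaves the water, but a third to three quarters fails to reach the clear solvent. Proteins in the interphase, the layer between the liquids, probably trap it, though too little free solvent is also possible.

Extract at pH 3, which reduces the interphase but still loses product, and save that layer. Measure the clear solvent's volume and HPLC concentration. Multiply them, divide by the mass in the starting supernatant, and record that fraction as recovery.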